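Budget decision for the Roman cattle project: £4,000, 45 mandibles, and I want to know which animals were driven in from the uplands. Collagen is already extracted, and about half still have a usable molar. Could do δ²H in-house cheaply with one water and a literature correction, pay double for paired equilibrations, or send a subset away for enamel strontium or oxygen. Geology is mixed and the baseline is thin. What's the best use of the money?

I'd spend it on enamel strontium and a better baseline, in stages. Mixed geology helps only if the uplands differ from the land around your site, so test that first.

Put about £1,200 into ten or so plant samples from unfertilised ground, covering the local and likely upland rock types. If they separate, spend around £2,300 on roughly 20 molars, keeping £500 for carbonate oxygen on the same enamel or follow-up of outliers. That assumes £100 to £120 per strontium analysis, so get quotes including preparation.

Sample the same tooth and crown position wherever possible, favouring early-forming enamel to capture where each animal was raised. Expect to identify non-local cattle and say which are consistent with the uplands, without proving their origin.

If the baselines overlap, strontium can still reveal outsiders, but I'd run fewer and try sequential oxygen and carbon on five or six teeth to compare herding regimes. Oxygen alone is a weak guide because seasonal variation can swamp a modest altitude effect.

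Skip single-water δ²H for assigning origins, as diet and analytical scatter could hide the upland signal. Paired equilibrations improve accuracy but leave the dietary ambiguity. They become worthwhile if strontium identifies two groups that also differ in a small δ²H pilot, letting you extend the study to the mandibles without molars.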